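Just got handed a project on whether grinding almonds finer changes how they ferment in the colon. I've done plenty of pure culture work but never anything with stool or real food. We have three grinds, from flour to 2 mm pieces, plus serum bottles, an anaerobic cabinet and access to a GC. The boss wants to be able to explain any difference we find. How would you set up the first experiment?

I'd run a 48 hour batch fermentation of all three grinds after simulated digestion. My bet is that finer grinds ferment faster because more cells are broken open, but they also lose more fat and protein before the colon, so you need to measure both stages.

Sieve the grinds from one almond lot, with skins treated alike, and digest them using the INFOGEST protocol. Wash the residues, recovering fines by centrifugation, and record dry matter, fat and protein before and after. Keep them wet, since drying alters the structure. Load equal dry masses to compare fermentability, then use the digestion yields to express results per gram eaten.

Use 0.5 g dry equivalent in 45 mL of buffered, low-carbohydrate medium per 120 mL bottle, reduced overnight in the cabinet. Blend stool under two hours old at 10% in reduced PBS, strain it, and add 5 mL per bottle while stirring. Shake at 37°C. Triplicates of each grind, a no-substrate blank and an inulin control make 15 bottles. Pilot with one donor, then repeat with at least three separately, as donors are your real replicates. Arrange ethics and biosafety approval now, and exclude recent antibiotic users.

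At 0, 4, 8, 24 and 48 hours, measure gas, vent, and take 1 mL for pH and SCFA. Freeze the supernatants for GC with 2-ethylbutyric acid as internal standard, and subtract the blanks. Keep the pellets at minus 80°C for possible sequencing. Weigh solids into each bottle individually, because the coarse pieces won't pipette.

For the explanation, examine particles before and after fermentation with Calcofluor White for walls and Nile Red for fat. Intact, fat-filled cells inside the large pieces would point to restricted access. Extra bottles of coarse residue ground after digestion test the role of structure, because composition stays the same. If they match the flour, structure is the likely cause. If not, compare defatted residues next.

Even inert particles may modestly raise SCFA, finer ones more so, perhaps by offering attachment sites. This may not hold in every system, so check before crediting nutrient access alone. Add washed glass beads matching your finest and coarsest grinds to extra inulin bottles, since starved cultures would hide the effect. Use two masses, one roughly matching the almonds' surface area, and compare with inulin alone within each donor. A similar gap between fine and coarse beads would suggest that surface contributes.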